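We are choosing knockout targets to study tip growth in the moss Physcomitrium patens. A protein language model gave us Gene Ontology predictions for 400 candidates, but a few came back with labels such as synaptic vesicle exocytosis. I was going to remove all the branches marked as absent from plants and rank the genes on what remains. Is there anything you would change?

Yes. Those branches also contain terms curated for plant genes, so removing them wholesale loses real functions. Assemble your permitted vocabulary from experimental annotations across green plants, add plant-only terms, and include their ancestors. Wherever a taxon constraint objects, read the underlying annotations and keep what describes real plant biology.

Then convert each outside prediction to its most specific permitted ancestor on every upward route. Your synaptic label should retain exocytosis, which is relevant to tip growth. Save the original label, and treat the converted one as an idea for your knockouts to test.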